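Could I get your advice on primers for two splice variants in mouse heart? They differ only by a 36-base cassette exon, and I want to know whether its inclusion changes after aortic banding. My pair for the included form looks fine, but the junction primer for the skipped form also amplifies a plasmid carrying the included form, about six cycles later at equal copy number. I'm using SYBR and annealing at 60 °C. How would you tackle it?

I'd switch to one primer pair in the flanking exons and separate the two products by size. Both forms then amplify in the same tube with the same primers, giving you percent inclusion without a reference gene. Your junction primer is probably mispriming because its 3′ end can pair with the included form.

1. Design products of roughly 120 and 156 bp, checking that no other alternative exon lies between the primers.
2. Amplify cDNA from 10 to 20 ng of DNase-treated RNA. Compare 24, 27 and 30 cycles, and use the fewest that give measurable bands, since late cycles favor heteroduplexes that can appear as a third band.
3. Resolve them on 8% native polyacrylamide, 3% high-resolution agarose or a capillary instrument.
4. Divide each band's intensity by its length, then calculate inclusion as included over included plus skipped.
5. Validate with templates mixed at 10, 50 and 90% inclusion, using a synthetic fragment if you lack a skipped plasmid. Then compare banded hearts with time-matched shams, using each mouse as a replicate.

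qPCR is better if one form is below about 5%, and your present assay may be usable if the skipped form is common. Six cycles means about 1.6% cross-reaction, which is negligible at 50% inclusion but inflates the skipped signal by about 14% at 90% inclusion and 30% at 95%.

To improve it, try a 60 to 66 °C gradient with primers at 100 to 200 nM. If that isn't enough, shift the primer so only four to six 3′ bases cross the junction, with the last ones mismatching the cassette, or place it on the opposite strand. Aim for a gap of at least ten cycles with 90 to 110% efficiency. Junction probes in digital PCR are the fallback for very small shifts.

Sample the same left ventricular region each time. Banding adds fibroblasts and immune cells, so confirm any change in isolated cardiomyocytes before attributing it to myocyte splicing.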